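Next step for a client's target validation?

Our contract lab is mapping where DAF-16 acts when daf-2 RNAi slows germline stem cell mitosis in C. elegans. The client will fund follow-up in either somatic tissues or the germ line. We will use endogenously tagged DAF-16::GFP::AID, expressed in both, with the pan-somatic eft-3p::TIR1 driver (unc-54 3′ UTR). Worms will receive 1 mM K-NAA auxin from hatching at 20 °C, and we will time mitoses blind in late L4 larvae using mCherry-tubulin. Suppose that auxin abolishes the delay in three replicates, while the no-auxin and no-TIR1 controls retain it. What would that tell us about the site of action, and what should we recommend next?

Losing the delay would be informative only if degradation caused it, and your controls cover that well. Retention in auxin-treated worms without TIR1 argues against an effect of K-NAA itself, while retention without auxin shows that the tag and any basal degradation leave enough DAF-16 working. Blind timing and three replicates make scoring bias or chance unlikely. Incomplete depletion would mainly trouble a negative result.

The step from there to a somatic site rests on TIR1 sparing the germ line, and none of those controls tests that. The eft-3 promoter comes from a translation elongation factor gene that is also active in germ cells. The construct's somatic label depends on poor germline expression of the transgene, which the unc-54 3′ UTR does not guarantee. TIR1 acts catalytically, so an amount too low to see could deplete germline DAF-16 during continuous exposure from hatching, although findings on germline depletion with this driver vary between labs. If that happened, a purely germline mechanism would give exactly your proposed result, in every replicate, and the client would fund the wrong tissue.

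Fortunately, the GFP tag lets you examine this directly in the same strain. Reduced daf-2 signalling should concentrate DAF-16 in nuclei, helping measurement. Somatic depletion could itself shift its localisation in germ cells, so the useful quantity is total signal in the mitotic zone, corrected for autofluorescence and excluding the distal tip cell.

The result would show that the delay requires DAF-16, but would not yet locate it. Germline depletion by this driver is a real, though unproven, risk. Before advising the client, quantify distal germ-cell DAF-16::GFP in your late L4 daf-2 RNAi worms with and without auxin. Recommend somatic follow-up only if that signal is preserved while somatic signal disappears; a drop leaves the site unresolved.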